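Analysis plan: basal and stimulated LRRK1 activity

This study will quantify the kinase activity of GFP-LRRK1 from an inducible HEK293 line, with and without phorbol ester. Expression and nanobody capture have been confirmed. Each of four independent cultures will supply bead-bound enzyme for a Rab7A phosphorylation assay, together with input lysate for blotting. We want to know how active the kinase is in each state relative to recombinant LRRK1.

**Primary condition.** Activity estimates will come from 0.3% CHAPS lysates and beads never exposed to Triton X-100. Conventional lysis in 1% Triton lowers LRRK1 activity without lowering yield, so confirmed capture is insufficient quality control. CHAPS gives enzyme that behaves more like the recombinant protein, and 1% digitonin is an acceptable alternative.

**Preliminary check.** Because this effect has had little replication, we will measure its size in our line by dividing one harvest among all three detergents.

**Calculation.** Reactions will contain 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate and run for 30 minutes at 30 °C. Specific activity is defined as (phospho-Ser72 Rab7A / total Rab7A) / LRRK1 signal. Kinase-inactive LRRK1 will establish background, and values will be scaled to recombinant enzyme on the same blot. PMA at 160 nM for 30 minutes after overnight starvation should give roughly sevenfold activation.

**Lysate blots.** CHAPS and digitonin inputs should contain about half as much Rab7A as Triton inputs. We will not interpret that difference biologically, and samples intended solely for cellular phospho-Rab7A may use Triton.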